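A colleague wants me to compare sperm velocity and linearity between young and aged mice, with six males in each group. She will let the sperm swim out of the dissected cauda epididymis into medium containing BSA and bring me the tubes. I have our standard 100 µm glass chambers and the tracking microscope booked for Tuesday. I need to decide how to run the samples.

I will use the standard glass chambers and our normal tracking procedure. The case that would make me change surfaces is ejaculated mouse sperm, including sperm recovered from the uterus after mating. Most of those stick to glass by their heads even in BSA, probably because accessory gland secretions alter them, and the tethered cells pull down straight-line velocity. Such samples need a nonadhesive coating checked with a fresh ejaculate.

Her sperm come directly from the epididymis and never meet those secretions. In medium containing albumin, only a small share should attach, so there is no reason to develop a coating for Tuesday.

I will keep the chambers at 37°C, give every sample the same swim-out time and dilute enough that paths seldom cross. I will alternate young and aged males, record several fields apiece with identical settings and give the videos my usual check for tracking errors. Linearity will be straight-line velocity divided by curvilinear velocity. Then I will average within each male and compare the two age groups.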